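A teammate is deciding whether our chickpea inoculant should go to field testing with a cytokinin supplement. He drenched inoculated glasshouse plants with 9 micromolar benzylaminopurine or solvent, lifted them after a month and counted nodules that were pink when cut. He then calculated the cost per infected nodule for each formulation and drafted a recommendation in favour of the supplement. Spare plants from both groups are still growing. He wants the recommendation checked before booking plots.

Pink counts on cytokinin-treated chickpea can arise from two sources: nodules colonised by rhizobia, and hormone-induced pseudonodules that redden without them. His tally combines the two, so the supplement could look economical even while reducing infection.

Before booking, he should count all structures on the spare plants and take a random sample from each, with pink ones equally eligible. Central sections should be stained in 0.05% toluidine blue at pH 4.4. Enlarged central cells with dark purple contents establish infection, whereas several sections containing only smaller, clear cells indicate its absence. Neither stained walls nor peripheral veins qualify, and rotten specimens are unscorable.

He should then multiply each plant's total by its own infected fraction and redo the costing.

How often colour misleads in inoculated, supplemented plants is unknown. He should therefore calibrate his scoring against uninoculated supplemented plants and inoculated solvent plants, keeping uninoculated solvent plants as a contamination check. Even if the advantage survives, it shows more infection, and any gain in nitrogen fixation remains to be tested.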